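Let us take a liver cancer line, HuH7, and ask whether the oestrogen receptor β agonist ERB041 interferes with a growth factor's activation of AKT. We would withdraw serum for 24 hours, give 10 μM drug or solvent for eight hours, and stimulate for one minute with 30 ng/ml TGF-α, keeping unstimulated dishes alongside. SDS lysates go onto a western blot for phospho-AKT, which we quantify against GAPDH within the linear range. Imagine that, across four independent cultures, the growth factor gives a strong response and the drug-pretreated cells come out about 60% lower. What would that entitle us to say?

My first thought is about the denominator. Phospho-AKT over GAPDH tells me how much phosphorylated AKT there is per amount of cell material, so a loss of AKT protein would look like weaker phosphorylation. Could that account for this result? The drug would have to remove roughly 60% of the AKT in eight hours while sparing GAPDH. AKT is normally fairly long-lived, so even stopping its synthesis would be unlikely to do that. It would take actively accelerated degradation, as with chaperone inhibition or substantial apoptosis, and I have no particular reason to expect either. A total AKT blot on the same lysates would settle it, but I doubt it would change the reading.

Next I wonder about the single minute of stimulation. The signal is probably still rising, so handling time matters. Still, a few seconds of scatter would hardly give a 60% deficit across four cultures unless the drug dishes were consistently stopped earlier, and SDS lysis ends signalling promptly. The real limit is that I cannot distinguish a delayed response from a smaller peak.

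Then there is the dose. At 10 μM, ERB041 is far above the nanomolar concentrations needed to bind ERβ, so other targets are plausible. That matters for naming the receptor responsible, but it leaves intact the question of whether the compound interferes.

So, provided the unstimulated dishes show the low baseline I expect after starvation, I would say that eight hours of 10 μM ERB041 reduces the phospho-AKT reached after one minute of TGF-α stimulation in serum-starved HuH7 cells by about 60%. That is sound evidence that the drug interferes with early AKT activation. I would want ERβ knockdown before attributing it to that receptor, and a time course before calling the inhibition sustained.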